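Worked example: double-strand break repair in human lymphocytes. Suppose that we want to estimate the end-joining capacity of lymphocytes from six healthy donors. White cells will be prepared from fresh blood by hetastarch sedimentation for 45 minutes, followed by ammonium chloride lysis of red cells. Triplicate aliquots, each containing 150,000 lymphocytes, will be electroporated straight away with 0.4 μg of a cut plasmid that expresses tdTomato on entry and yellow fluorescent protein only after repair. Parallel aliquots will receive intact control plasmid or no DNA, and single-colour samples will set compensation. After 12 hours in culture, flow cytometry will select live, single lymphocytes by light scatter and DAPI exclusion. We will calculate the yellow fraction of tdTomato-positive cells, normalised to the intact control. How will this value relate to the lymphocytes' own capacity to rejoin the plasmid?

I start with what is actually in the cuvette. Hetastarch and ammonium chloride remove red cells but leave granulocytes. With a normal differential, 150,000 lymphocytes will come with roughly 300,000 neutrophils, and that ratio can easily vary threefold between healthy donors. The scatter gate removes them from the analysis, but only after they have shared the pulse and 12 hours of culture.

Could they matter enough? A few percent contamination wouldn't worry me, but here they are the majority. Electroporation can activate or rupture them, releasing oxidants and granule contents. Hydrogen peroxide readily enters neighbouring lymphocytes and affects damage signalling, including ATM, just when the plasmid is being rejoined. Substantial exposure therefore seems likely, and it would vary with each donor's blood count.

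I next ask whether the normalisation rescues this. The intact plasmid corrects for general effects on delivery and expression, but it needs no rejoining, so any change in repair passes straight into the ratio. Released nucleases might also damage cut DNA more than circular DNA, although requiring tdTomato expression excludes plasmids that were destroyed outright, making this the lesser concern.

The direction is harder to deduce. Severe oxidation could impair repair, but badly injured cells tend to leave the live, expressing population. I am scoring the survivors, in which milder stress could stimulate the damage response, so I lean towards increased rejoining.

I therefore expect the value to reflect lymphocyte repair as modified by granulocytes, probably overestimating intrinsic capacity and potentially misranking the six donors. The size and direction need a direct test. I would remove granulocytes before electroporation, by density gradient or negative selection, confirm purity with CD15 or CD66b, and use those cells for the estimate. Adding autologous granulocytes back at graded ratios would show how far the original preparation shifts it.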